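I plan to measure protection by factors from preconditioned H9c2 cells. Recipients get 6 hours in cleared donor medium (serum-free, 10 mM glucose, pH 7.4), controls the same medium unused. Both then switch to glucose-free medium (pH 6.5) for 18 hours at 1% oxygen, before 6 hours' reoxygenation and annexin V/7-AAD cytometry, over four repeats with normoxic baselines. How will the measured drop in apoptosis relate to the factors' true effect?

The drop in apoptosis relative to controls should reflect protection by what the donor cells released. Glucose and neutral pH could themselves help cells withstand the later insult, for instance by supporting glycogen stores, but that would mimic protection only if one group received more of the benefit. Here both spend 6 hours in the same serum-free formulation, with 10 mM glucose at pH 7.4, and both then exchange it for the same acidic, glucose-free medium. Any benefit from the base medium is shared. The measured drop should therefore be a fair estimate of the factors' true effect at this dose, within the scatter of your four repeats.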